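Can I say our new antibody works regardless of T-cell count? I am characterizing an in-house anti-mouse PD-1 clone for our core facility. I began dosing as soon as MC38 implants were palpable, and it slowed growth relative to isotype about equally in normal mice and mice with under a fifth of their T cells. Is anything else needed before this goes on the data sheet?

Dosing at first palpation is customary, but it sets a test so easy that severely depleted mice can pass. Repeat with both hosts and isotype controls over a range of starting volumes, including 100–200 mm³. Reports conflict on whether such tumors respond in normal mice, so check before adding anything. If yours do not, precede the antibody with local radiation and cisplatin in all groups. That can reveal a benefit confined to normal hosts, though it is not well established and needs piloting with your clone. List every condition tested on the sheet.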